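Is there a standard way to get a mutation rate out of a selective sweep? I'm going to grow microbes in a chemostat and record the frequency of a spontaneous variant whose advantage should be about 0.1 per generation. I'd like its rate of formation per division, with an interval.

Most people would reach for Wright–Fisher with a matched effective population size. Given simulated chemostat sweeps that fast, it finds the advantage, but its rate is three to five times too large and its credible region misses the truth. A convincing fit won't warn you.

Instead, simulate the vessel with ancestor, variant and other beneficial mutants. Track nutrient S through inflow, outflow and consumption, let each genotype grow at its Monod rate rS/(S + k), and draw Poisson divisions, washouts and mutations. Fit this by neural posterior estimation, and report that rate and interval.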